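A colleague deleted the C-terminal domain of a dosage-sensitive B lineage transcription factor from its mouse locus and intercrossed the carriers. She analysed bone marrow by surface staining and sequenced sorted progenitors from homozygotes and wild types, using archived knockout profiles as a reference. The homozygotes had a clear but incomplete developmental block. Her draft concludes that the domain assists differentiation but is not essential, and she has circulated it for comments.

The block shows that the domain matters. Calling it nonessential, however, assumes that the surviving cells contain a normal amount of the factor, and this was never measured. Loss of a regulatory domain can push protein up two- to threefold. Cells may then pass a checkpoint that they would fail with a normal supply of the same defective protein.

The revision needs mice carrying the deletion over a null, which ideally would have been bred from the beginning. Mating Δ/+ with +/− yields Δ/−, +/−, Δ/+ and +/+ littermates at one quarter each. She should maintain the intercross for Δ/Δ and obtain fresh null cells, by conditional deletion if the animals die.

Further sequencing should wait for intracellular flow on cells of equivalent stage, using an epitope the deletion spares. Relative abundance is R = (mutant − null)/(wild type − null), with each term a geometric mean fluorescence. Her existing reads can show whether the transcript also rose, as feedback would predict.

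The headline flow and expression results should then compare wild type with whichever mutant sits closest to R = 1. That is likely to be Δ/− if homozygotes are at least twofold high. A marginal excess could leave Δ/− below normal, making its comparison with +/− necessary. Unchanged protein would justify her current choice.

Both mutants belong in the phenotyping figure. If the block tightens as protein falls, and +/− marrow is almost normal, compensation is the likely explanation. Persistent overexpression in Δ/− would mean the defect may still be understated.

The knockout reference also needs a stage check, because earlier arrest would make the deletion look small by comparison. She should sort without factor-regulated markers, compare global profiles, and report null-only genes separately as reflecting either stage or preserved function.

Evidence for this effect is limited to one factor, and failed autorepression remains an inference. Her own measurements will settle whether the conclusion must change.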